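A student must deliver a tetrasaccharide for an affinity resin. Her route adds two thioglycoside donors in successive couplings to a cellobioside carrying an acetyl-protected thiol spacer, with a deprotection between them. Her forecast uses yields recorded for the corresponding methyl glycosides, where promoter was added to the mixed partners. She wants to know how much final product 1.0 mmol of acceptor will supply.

**How do such yields arise, and will they transfer?** They arise when promoter reacts only with donor. Her spacer's thioester probably competes, so premixing may give almost nothing.

**What should she change?** Each time, she should exhaust the thiophile on the donor alone (1.0 equivalent p-TolSCl, 3 equivalents AgOTf, −78 °C), adding acceptor once TLC confirms activation.

**What can she then forecast?** Two couplings near 70% would supply about 0.5 mmol before deprotection losses. Evidence is limited, so she should assume 50% each, or 0.25 mmol, pending a pilot.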